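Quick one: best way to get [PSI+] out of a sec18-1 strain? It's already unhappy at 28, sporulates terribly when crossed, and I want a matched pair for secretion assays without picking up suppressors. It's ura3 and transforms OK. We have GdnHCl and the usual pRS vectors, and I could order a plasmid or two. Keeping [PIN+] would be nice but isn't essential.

I'd transiently overexpress Hsp104 from a URA3 plasmid. That cures [PSI+], usually spares [PIN+], and avoids guanidine, which at the usual 3 mM can slow or prevent even wild-type colony formation at about 22°C, close to where your strain has to grow.

1. Get HSP104 under the GPD promoter in pRS416. GAL1 also works if your strain grows well on galactose.
2. Transform alongside an empty vector, keeping everything at 22 to 24°C and replacing the heat shock with a longer room-temperature PEG incubation.
3. Restreak several transformants once or twice on uracil dropout medium.
4. Grow without selection and replica plate to find Ura-minus colonies.
5. Confirm curing by red color if you have ade1-14 or ade2-1, or otherwise by Sup35 sedimentation or SDD-AGE. Check Rnq1 the same biochemical way for [PIN+].
6. Freeze three independent cured clones and three [PSI+] empty-vector clones immediately.

Before the secretion assays, spot them beside the parent at 23, 28, 30 and 37°C. A lone clone that grows better suggests a suppressor, whereas a shift shared by all cured clones points to [PSI+].

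If your variant resists overexpression, use dominant-negative Hsp104, or try three passages on guanidine. Both will generally remove [PIN+] too. For guanidine, spot dilutions on 0, 0.5, 1, 2 and 3 mM at your warmest fully permissive temperature and take the highest dose that reliably gives isolated colonies, since curing needs division. Lower doses may cure incompletely, so confirm on drug-free medium.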